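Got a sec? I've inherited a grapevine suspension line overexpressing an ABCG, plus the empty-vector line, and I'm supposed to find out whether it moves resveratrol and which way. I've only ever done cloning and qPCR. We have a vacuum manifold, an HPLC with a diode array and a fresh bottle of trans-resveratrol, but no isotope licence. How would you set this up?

I'd load both lines with resveratrol and follow it and its glucoside, piceid, in cells and medium by HPLC, which needs no isotope. Export is the likelier direction for an ABCG. If cells glycosylate it quickly, an exporter may lower the total inside even while free resveratrol rises, mimicking import.

- Confirm expression by qPCR, and check untreated cells and medium for stilbenes, since grapevine makes its own.
- Wash mid-log cells and rest them for an hour at 100 mg fresh weight per mL in fresh medium with 10 mM MES, pH 5.7. Washing removes secreted peroxidases that consume resveratrol.
- For uptake, add 50 µM resveratrol (0.1% DMSO final). Gently filter 1 mL samples at 1, 5, 15 and 30 minutes, keep the filtrate, then rinse the cells ice-cold, weigh and freeze.
- For efflux, load for 15 minutes, wash cold, resuspend in room-temperature medium and sample likewise, including time zero.
- Extract cells in 80% methanol and mix filtrates 1:1 with methanol. Spin, then run against resveratrol and piceid standards on C18 with an acidified water/acetonitrile gradient at 306 nm.

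Sum resveratrol and its glucosides in moles for each fraction, subtracting untreated background. An exporter should leave a smaller share of the total in the cells and release a larger fraction of its starting load, while faster total uptake suggests import. Use three independent cultures per line and a cell-free control for filter binding.

Pilot recovery in both lines first, since unequal losses to viniferins can mimic transport, and shield everything from light to prevent isomerisation. If conversion is negligible, measuring resveratrol alone will do. If recovery is poor even counting piceid, elicit with 100 µM methyl jasmonate and compare the fraction of total stilbenes secreted over 24 to 72 hours.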